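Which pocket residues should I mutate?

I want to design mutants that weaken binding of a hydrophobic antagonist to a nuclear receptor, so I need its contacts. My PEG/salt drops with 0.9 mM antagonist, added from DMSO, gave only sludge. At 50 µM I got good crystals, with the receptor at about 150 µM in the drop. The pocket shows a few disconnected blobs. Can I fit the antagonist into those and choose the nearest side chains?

Those blobs cannot support a choice of mutants. At 50 µM antagonist, only a third of the receptor in the drop could be occupied, even with perfect binding. You need a better complex first.

The sludge was probably antagonist falling out as the DMSO was diluted. Go back to the full dose in a different vehicle. Make a 10 mM stock from powder in 25% Cremophor EL, 24.5% ethanol and 40% PEG 400 by volume, buffered with 5 mM Tris-HCl pH 8.0. Pipette 0.2 µl into a drop made from 1 µl each of receptor and reservoir. The likely benefit is that surfactant micelles hold the compound after dilution, though they may also reduce its free concentration.

This is a lightly tested recipe, so put DMSO on the same plate. For each solvent, leave out the receptor in one control to reveal insoluble antagonist, and leave out the antagonist in another to check receptor tolerance.

Once an omit map shows an unambiguous pose, pick the side chains that touch it.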